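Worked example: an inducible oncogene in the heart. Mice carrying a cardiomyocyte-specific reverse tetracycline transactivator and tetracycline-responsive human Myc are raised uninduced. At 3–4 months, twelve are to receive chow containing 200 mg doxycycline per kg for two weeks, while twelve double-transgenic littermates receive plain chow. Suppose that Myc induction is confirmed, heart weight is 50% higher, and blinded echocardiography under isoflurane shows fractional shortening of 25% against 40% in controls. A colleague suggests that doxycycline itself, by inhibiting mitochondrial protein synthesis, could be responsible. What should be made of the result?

The colleague's suggestion has a real basis. Mitochondrial ribosomes resemble bacterial ones, doxycycline can inhibit them, and the heart depends heavily on oxidative metabolism. Because only the induced mice receive the drug, the comparison does not formally separate doxycycline from Myc.

The question is whether this exposure could produce an effect of this size. A 25–30 g mouse eating roughly 3–4 g daily receives about 20–30 mg/kg per day, an ordinary induction dose. Plasma concentrations would be roughly a microgram per millilitre or less, much of it protein-bound, whereas marked inhibition of mitochondrial translation generally requires higher free concentrations. Existing cardiac respiratory complexes also turn over slowly and have spare capacity. Subtle metabolic changes are possible, but to explain the result, a routine diet would have to add half again to heart mass and remove over a third of fractional shortening in two weeks. That is far beyond its expected effect in healthy mice.

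Isoflurane can also depress contraction, but both groups receive it, and a control value of 40% argues against excessive anaesthesia. Similar heart rates would make a depth difference unlikely, and anaesthesia cannot account for the added weight. Myc, by contrast, is confirmed to be induced and is a powerful driver of ribosome production, cell growth and cell-cycle entry, all consistent with rapid enlargement and impaired function.

The result should therefore be read as Myc-induced cardiac enlargement with substantial systolic dysfunction. Doxycycline alone is a very unlikely explanation. Transactivator-only littermates on the same chow would formally close the gap and would be expected to show near-normal heart weights and shortening near 40%, but the working conclusion need not wait for them. Histology would establish how much of the added mass reflects larger myocytes and how much reflects additional cells.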